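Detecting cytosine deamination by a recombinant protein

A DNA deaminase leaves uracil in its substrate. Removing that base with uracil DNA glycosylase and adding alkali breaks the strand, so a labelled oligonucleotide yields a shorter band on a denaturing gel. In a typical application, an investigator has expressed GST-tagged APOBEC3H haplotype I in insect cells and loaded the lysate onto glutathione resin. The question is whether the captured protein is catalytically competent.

For this construct, purification should stop at the washes. Protein that readily deaminates DNA while bound may show no activity at all once eluted, and an investigator who tests only the eluate can wrongly dismiss a working enzyme. Attachment may stabilise the protein, although the explanation remains unknown.

The freshly washed resin is instead suspended in an equal volume of reaction buffer and used without storage, since activity also declines at 4°C. A reasonable first reaction combines 18 µL of this suspension with 2 µL of 1 µM labelled DNA. After two hours of gentle agitation at 37°C, the beads are removed and the DNA is processed for the gel. The shorter band's share of the two background-corrected bands gives the fraction deaminated. Resin bearing the E56A mutant controls for contaminating activities, and omitting glycosylase reveals unrelated strand breakage.

This format demonstrates catalysis and rough substrate preferences, but it is ill suited to kinetics. Sensitivity to elution is a qualitative observation about a single fusion. Its relevance to any given preparation can be checked by dividing the batch and assaying bound and released protein in equal quantities.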